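When a product becomes more plentiful, how do we know where it came from? In a gel shift assay, extra free DNA after adding a small molecule is read as release from a protein's binding site. Yet the molecule may just prevent protein and DNA from precipitating, so weakened binding is overstated. Whenever two sources feed one reading, crediting only one exaggerates it.

**Worked case**

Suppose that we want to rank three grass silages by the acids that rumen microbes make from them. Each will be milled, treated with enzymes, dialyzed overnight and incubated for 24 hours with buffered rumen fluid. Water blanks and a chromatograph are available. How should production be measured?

Final acid, like free DNA, has two possible origins: microbial activity and the silage itself. A water blank contains no silage, so subtracting it could favor whichever sample arrives with most acid. Unlike the gel's second source, this one is fully present at the outset and can be measured then.

Food digests can carry acids into stool cultures despite thorough dialysis, and an acid that seems to have been made may really have declined. Suspect the same of silage. Sample every bottle immediately after inoculation, centrifuge and freeze the supernatant. Carryover should show as a starting excess over the blank. Rank the silages by each bottle's final minus initial concentration, less the blank's change.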